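Read hastily, a protein piling up in the Golgi under bafilomycin was never bound for lysosomes. Yet the drug, meant to stop lysosomal digestion, also hits the Golgi's acid pump and probably traps the protein en route.

Likewise, JNJ303 lengthens zebrafish cardiac impulses while scarcely blocking the potassium channel it supposedly reports on. An unidentified target probably does the work. In both cases, the drug's effect reaches beyond the process under study.

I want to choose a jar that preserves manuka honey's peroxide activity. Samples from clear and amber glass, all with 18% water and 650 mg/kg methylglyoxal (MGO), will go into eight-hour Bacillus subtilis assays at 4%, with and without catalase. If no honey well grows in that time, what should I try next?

However I adjust the assay, I'm still naming an effect after a reagent's advertised job, and any further action will hide inside it. My further action is known, though unexplained: catalase can soften inhibition by MGO. Even a jar that lost all its peroxide activity could appear to have kept some.

So I'll make two changes together. I'll extend to 24 hours, since sub-inhibitory manuka mainly prolongs lag, and use 1–3% if wells stay flat. I'll also include identically diluted artificial honey with 650 mg/kg MGO, with and without catalase. A jar counts as preserving peroxide activity only if catalase cuts its honey's delay by clearly more than the control's.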